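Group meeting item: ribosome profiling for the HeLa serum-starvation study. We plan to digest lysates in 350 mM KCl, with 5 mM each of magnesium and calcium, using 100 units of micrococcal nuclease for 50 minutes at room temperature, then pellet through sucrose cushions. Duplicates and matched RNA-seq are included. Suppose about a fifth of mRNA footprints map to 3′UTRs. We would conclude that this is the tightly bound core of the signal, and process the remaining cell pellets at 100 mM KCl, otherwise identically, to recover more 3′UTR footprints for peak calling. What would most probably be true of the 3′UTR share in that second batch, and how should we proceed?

The proposal assumes that salt only strips weakly bound material, so that lowering it should add a loosely bound population to a stable core. Yet a fifth of footprints in 3′UTRs is far above what I expect from translating ribosomes in HeLa cells. Serum starvation seems unlikely to cause that much readthrough, and neither duplicates nor matched RNA-seq would expose a reproducible digestion artifact.

The KCl also acts on the nuclease. Micrococcal nuclease works best at low ionic strength and is substantially inhibited at several hundred millimolar salt. Calcium is adequate here, but 100 units at 350 mM may give a much milder digest than the number suggests. Incompletely cut 3′UTR RNA can stay attached to ribosomes or other large complexes, pass through the cushion, and contribute fragments of footprint size. A cushion does little to establish that a ribosome actually covered them.

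At 100 mM, the same enzyme dose should cut harder. Coding footprints inside ribosomes will largely survive, while weakly protected UTR fragments will be lost. Pulling the other way, lower salt retains more RNA binding proteins, but their small complexes should mostly stay above the cushion once the connecting RNA is cut. High salt might also let ribosomes slide beyond stop codons, but relieving that would lower the share too.

I therefore expect the 3′UTR share to fall in the second batch, though labs have reported mixed results on how salt and digestion affect it. I am moderately confident of the direction and cannot predict the size. The first result would not establish a tightly bound core, because binding stringency and digestion strength change together.

I would hold the remaining pellets and split one lysate between the two salt concentrations, with a nuclease titration in each, comparing 3′UTR shares at matched conversion of polysomes to monosomes. Only peaks that persist through thorough digestion would justify committing the rest of the material.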